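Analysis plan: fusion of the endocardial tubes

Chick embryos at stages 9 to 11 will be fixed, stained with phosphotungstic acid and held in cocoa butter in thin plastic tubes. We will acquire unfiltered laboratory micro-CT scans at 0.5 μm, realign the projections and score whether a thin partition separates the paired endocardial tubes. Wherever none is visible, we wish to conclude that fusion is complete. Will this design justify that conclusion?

As drafted, it will not. An uncovered tube can leave single-cell layers dimmer, more blurred and more collapsed, so an existing partition could be scored as absent. Realignment cannot repair tissue deformation.

We will therefore mount in cocoa butter in 4 mm straws and add three layers of aluminised Mylar, about 120 μm in all, which probably helps by reflecting the source's radiant heat. Exposure will be set through the film to allow for its filtering, and reference-scan drift correction will stay on.

Two spares will be imaged with and without film at matched settings, in opposite sequences. We will judge sharpness and signal, since collapse can persist. Film stays if it is better in both sequences and goes if bare scans equal it in both. Consistently poorer second scans will raise suspicion of cumulative damage hiding a benefit.

Shrinkage and closed lumens are expected even with film. We will mark collapsed segments as unscorable and report fusion only where confocal images, collected before CT preparation, also show a single lumen.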